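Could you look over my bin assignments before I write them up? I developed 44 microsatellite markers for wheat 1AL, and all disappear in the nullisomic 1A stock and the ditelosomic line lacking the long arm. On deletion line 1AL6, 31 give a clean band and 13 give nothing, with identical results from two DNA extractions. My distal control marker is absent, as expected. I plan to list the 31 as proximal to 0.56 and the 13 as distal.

All 31 proximal calls rest on a band in 1AL6, a line that retains some markers from beyond 0.61. Its breakpoint describes the visible chromosome, but PCR amplifies surviving sequence wherever it sits. A second extraction repeats the same answer, and your one control may simply be among the sequences that really were lost.

Run all 44 on 1AL1 (0.17) and 1AL3 (0.61), adding several well-spaced known distal markers. Check that whatever a longer arm lacks is also missing from every shorter one. If several markers reproducibly appear in 1AL6 but not 1AL3, your stock has the problem, and 0.56 cannot serve as a boundary. Reports are limited, so this check matters.

Bin with the other two lines. Bands in both mean centromere to 0.17, a band in 1AL3 alone means 0.17–0.61, and no band in either means 0.61–1.00. Then look for broad agreement with linkage positions.

For now, report the 13 as probably distal, without calling them a sub-bin, and the 31 as "1AL, bin unresolved".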